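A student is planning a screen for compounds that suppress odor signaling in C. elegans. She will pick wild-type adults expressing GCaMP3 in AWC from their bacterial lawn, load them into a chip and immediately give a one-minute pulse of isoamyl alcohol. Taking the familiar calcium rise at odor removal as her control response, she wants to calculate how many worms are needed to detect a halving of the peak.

**What control response should she expect?** She should expect a mean ΔF/F₀ near zero. Recent feeding can effectively switch off AWC's odor-removal response.

**Would more worms compensate?** They would not, because a flat control leaves no peak to halve. She must first hold the animals without food.

**Where should her sample size come from?** Laboratories report mixed results, so she should test separate worms at 0, 15, 30, 60 and 120 minutes off food. She then adopts the shortest reliable interval for all groups and calculates from its mean response and variance.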